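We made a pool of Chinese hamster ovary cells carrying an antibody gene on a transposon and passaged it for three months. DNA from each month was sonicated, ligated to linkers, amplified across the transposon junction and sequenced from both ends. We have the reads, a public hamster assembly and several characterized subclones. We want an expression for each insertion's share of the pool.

Every read from one insertion covers the same flank. If that flank differs locally from the assembly, the reads fail a 95% identity filter together. Write the observed share as sᵢnᵢ / Σsⱼnⱼ, where n counts molecules and s is the fraction retained. Equal retention cancels, but as one site's s approaches zero, it disappears and all others grow.

Therefore, filter on placement. Use BWA-MEM without an identity cutoff, requiring high mapping quality in repeats, 60 aligned bases and three exact genomic bases at the junction. Set ambiguous hits aside and merge positions within about seven bases.

Next, estimate n. With L available shear lengths, distinct lengths cannot exceed L however large n becomes. Dominant clones are therefore undercounted, even after statistical correction. Twelve random linker bases provide about 17 million unique molecular identifiers (UMIs), giving shareᵢ = UMIsᵢ / ΣUMIsⱼ. Without UMIs, check large clones against read fractions, allowing for PCR bias.

Experimental support comes from one cell line, so test your subclones: k independently measured copies should yield k major sites near 1/k each.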